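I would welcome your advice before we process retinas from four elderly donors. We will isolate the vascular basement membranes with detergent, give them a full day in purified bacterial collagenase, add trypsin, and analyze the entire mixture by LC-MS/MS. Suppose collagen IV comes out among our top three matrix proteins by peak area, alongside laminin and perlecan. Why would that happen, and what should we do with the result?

That rank is normal for whole digests of these membranes, and predicting a minor hit underestimates the signal. Collagenase spares non-collagenous domains, which give searchable tryptic peptides. Why the rank is so high remains unsettled. Peptides from the non-collagenous NC1 domains may be intense, or most signal may be lost from a protein abundant enough to rank high anyway.

Keep analyzing everything, and establish the share of matrix signal and the chain ratio in pilot replicates. Report collagen IV as a leading signal whose share may understate content, and use standards if you need absolute amounts.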